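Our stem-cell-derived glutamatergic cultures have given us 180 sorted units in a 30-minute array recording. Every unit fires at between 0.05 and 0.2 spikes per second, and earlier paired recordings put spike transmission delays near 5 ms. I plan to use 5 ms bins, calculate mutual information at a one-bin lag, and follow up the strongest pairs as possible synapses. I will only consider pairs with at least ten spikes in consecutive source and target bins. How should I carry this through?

Your mutual information ranking is suitable. Such rankings go wrong when many high scores come from one cell's spike predicting another's silence. Those pairs are mostly unconnected and have to be removed by correlation sign.

Your firing rates rule that out. With 360,000 bins and a firing probability of at most 0.001 per bin, even the busiest pair expects only 0.36 lagged coincidences by chance. There is almost no firing to go missing, and any pair with ten coincidences is positively correlated. A sign filter would leave your shortlist intact, so proceed as follows.

1. Mark each bin as active or silent. For each ordered pair, tabulate the source's state against the target's state one bin later.
2. Calculate mutual information by summing p(a,b)·log[p(a,b)/(p(a)p(b))] over the four combinations, treating empty cells as zero.
3. Transform the scores with the power that makes their distribution least skewed.
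4. Allow for cells that score highly with everyone. Multiply the source's average outgoing score by the target's average incoming score, leaving out their own pair. Regress the scores on this product and retain the residuals.
5. Put the residuals on comparable scales. Let v be the standard deviation of the source's outgoing residuals times that of the target's incoming residuals, and divide by sqrt(max(v, median v)).
6. Rank the pairs that meet your ten-event minimum. Choose a cutoff using simulated cultures with similar rates and delays, and check whether each correction increases the connections found at fixed precision. Those corrections have limited support outside one type of model. Try neighbouring bin widths and lags as well.
7. Measure simulated recovery against synapses whose target fired at least once in the source's bin or the next.

Treat the selected pairs as candidates for direct testing. In cultures this quiet, many real synapses will go unused and undetected.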